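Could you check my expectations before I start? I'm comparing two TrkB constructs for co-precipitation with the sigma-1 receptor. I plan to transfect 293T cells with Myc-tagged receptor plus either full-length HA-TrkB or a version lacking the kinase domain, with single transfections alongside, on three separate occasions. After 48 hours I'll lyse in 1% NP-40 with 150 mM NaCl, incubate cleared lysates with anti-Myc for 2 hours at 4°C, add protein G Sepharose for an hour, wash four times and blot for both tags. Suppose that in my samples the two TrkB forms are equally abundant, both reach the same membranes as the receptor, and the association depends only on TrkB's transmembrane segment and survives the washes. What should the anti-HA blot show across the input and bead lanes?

The prediction turns on what the deletion removes. Both constructs retain the transmembrane segment, which is assumed to be all that the association needs. With equal abundance, access to the same membranes and survival through the washes, neither has an advantage in reaching the beads, provided similar amounts of Myc-tagged receptor are recovered. The anti-Myc blot will show that.

One concern is that overexpression in 293T cells could produce an association that does not occur at natural levels in neurons. That would limit a physiological claim, but it cannot change the expected bands, because association in these samples is already assumed and both constructs face the same conditions.

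Another is that the precipitating antibody could appear on the blot. Under reducing conditions its chains run near 50 and 25 kDa, well below glycosylated full-length TrkB at roughly 140 kDa and a kinase-deleted form at roughly 90 to 110 kDa, depending on the boundaries. They should therefore not obscure either HA band, although the light chain may crowd the small sigma-1 receptor on the Myc blot. A light-chain-avoiding secondary or directly conjugated anti-Myc would solve that.

The anti-HA blot should show similarly strong input bands wherever TrkB was transfected, with the deletion running faster and each possibly accompanied by a smaller, immature glycoform. Both co-transfections should give a bead-lane band at the corresponding size, with similar recovery relative to input and precipitated receptor. TrkB-only samples should be positive in the input and blank or nearly so on the beads, while receptor-only samples should have no specific HA band in either lane. Removing the kinase domain should shift the co-precipitated band without appreciably weakening it.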